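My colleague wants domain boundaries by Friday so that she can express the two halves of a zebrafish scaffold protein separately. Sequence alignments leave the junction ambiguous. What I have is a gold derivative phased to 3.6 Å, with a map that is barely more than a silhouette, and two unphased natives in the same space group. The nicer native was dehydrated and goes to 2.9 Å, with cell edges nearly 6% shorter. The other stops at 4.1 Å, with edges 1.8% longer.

A rushed answer could put the cut in the middle of a domain. If I averaged straight against the 2.9 Å data, any lobe that had swung during shrinkage would be smeared out, and I might mistake it for a floppy linker. Refining one rigid operator would not repair that. I do not know that the protein bends, but my silhouette cannot rule it out.

So the 4.1 Å native goes first, provided its I/σ and Rpim are sound. I will density-modify, mask tentative helices, match the indexing and average across the two crystals from a near-identity operator. Better connectivity will tell me whether it worked.

That should reveal folds, but residue numbers need side chains. I will therefore carve out each domain's density and run separate molecular-replacement searches against the 2.9 Å data. If the placements adjoin and both domains are readable with the combined phases, I will build and check Rfree. She gets her boundaries only once I can follow the sequence through the junction.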